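How can five gene copies be counted as four? In a PCR copy-number test, one primer pair is trusted to amplify every copy. If a variant under a primer blocks one of them, the answer is a convincing whole number that is one too low. More generally, whatever a method recovers badly looks scarce or absent.

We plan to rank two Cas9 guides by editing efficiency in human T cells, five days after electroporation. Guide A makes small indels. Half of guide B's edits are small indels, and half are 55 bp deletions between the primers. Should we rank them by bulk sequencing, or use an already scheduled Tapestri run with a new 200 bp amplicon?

The ranking assumes that different alleles are equally countable, and uneven recovery would penalise one guide.

| Copy-number test | Guide comparison |
|---|---|
| Several gene copies | Several alleles |
| Copy that fails to amplify | B's 145 bp product |
| Total reads low | B looks inefficient |
| Primer mismatch | Probably poor recovery of shortened products |

The last row differs, so checking primer sites won't protect us. Short droplet amplicons can substantially under-report deletions exceeding about 40 bp with those sites intact, although the evidence is limited.

Rank by bulk sequencing, remembering that it has its own biases. Until the droplet amplicon is validated, expect it to report roughly each guide's small-indel frequency: B at 80% could read near 40% and lose to A at 60%. Use the single-cell ranking only once both assays give matching deletion-length profiles on the same population.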